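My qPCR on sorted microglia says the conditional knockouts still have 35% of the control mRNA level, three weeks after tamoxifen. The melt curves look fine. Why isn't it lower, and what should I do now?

My best bet is incomplete recombination, leaving about a third of the alleles intact, provided your assay detects only the intact transcript. Check that first: at least one primer must sit within the floxed exon. Otherwise you may be measuring a deleted transcript that escapes decay, which gives a perfectly clean melt curve. If so, redesign and rerun the same cDNA, including a no-RT control.

The most informative next experiment is genomic qPCR or digital PCR for the floxed exon in sorted cells, normalized to an unaffected locus and to Cre-negative mice. About 35% remaining means unrecombined cells are present. Near-complete deletion points to the RNA assay or a few strongly expressing contaminants. Look at individual mice too, since one missed dose or flox/+ animal can distort the mean.

For poor recombination, try 75 to 100 mg/kg tamoxifen intraperitoneally on five consecutive days, fully dissolved at 20 mg/ml in corn oil and protected from light. If you already do that, add a second course as your animal protocol allows. Widely spaced loxP sites recombine less readily, and Tmem119 and Hexb CreER drivers are generally less efficient than Cx3cr1-CreER, although the latter also targets border macrophages. Waiting longer is unlikely to help, as three weeks is ample for mRNA turnover, and escaped cells may expand if the gene supports survival. Comparing one and three weeks would reveal that.

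Contamination matters most if other brain cells express the gene strongly. Test your cDNA for Aldh1l1, Snap25, Plp1 and Cldn5. If these are appreciable, tighten the sort to live, single, CD11b-positive, CD45-intermediate cells. Don't treat a Cre reporter as proof of deletion, because reporters often recombine more easily than the target.

If deletion still plateaus, breed flox/null mice, provided heterozygotes are normal, so each cell needs only one recombination. Before committing to that, stain for the protein or floxed exon alongside Iba1, since a mosaic knockout may already serve for cell-by-cell readouts.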